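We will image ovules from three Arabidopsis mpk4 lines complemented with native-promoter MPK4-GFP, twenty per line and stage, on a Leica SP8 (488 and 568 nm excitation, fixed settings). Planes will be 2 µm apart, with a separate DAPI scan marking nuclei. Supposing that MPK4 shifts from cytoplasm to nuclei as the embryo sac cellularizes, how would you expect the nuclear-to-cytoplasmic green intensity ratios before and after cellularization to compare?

I start with what else could put green in a nucleus. DAPI is barely excited at 488 nm, so a separate scan largely removes bleed-through. Strong ultraviolet or violet exposure can convert some DAPI to a green emitter, but ordinary scanning should convert little, and both stages receive the same treatment. Collecting GFP first avoids it.

Then there is dissection and mounting. MPK4 responds to wounding and osmotic stress, and any fixative or detergent used to help DAPI enter could disturb soluble protein. To erase the comparison, though, handling would have to drive nearly all the protein into nuclei or extract it very differently between stages. I see no reason to expect that with prompt, matched preparation.

Finally, I consider the tissue itself. Autofluorescence and 2 µm spacing may blunt the contrast, but nuclei several micrometres wide should still be sampled, and depth losses largely cancel in a local ratio. I would keep vacuoles out of the cytoplasmic regions.

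I expect the nuclear-to-cytoplasmic ratio to be higher after cellularization than before in all three lines. Their absolute brightness may differ, and the ratio need not start below one, but the supposed shift should appear as a consistent rise.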